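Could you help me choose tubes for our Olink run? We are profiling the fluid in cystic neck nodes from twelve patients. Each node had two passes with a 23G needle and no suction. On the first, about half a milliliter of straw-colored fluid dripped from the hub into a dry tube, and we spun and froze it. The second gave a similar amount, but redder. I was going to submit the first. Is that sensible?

Yes, submit the first. A second pass can be preferable when a solid node yields only microliters that must be washed out of the needle, because poor recovery combined with roughly hundredfold dilution hides proteins. Your first pass delivered half a milliliter of undiluted cyst fluid, so you have no such shortage to overcome. The redder tube would mainly add blood. Thaw the first samples on ice, use the dilution appropriate to your panel, randomize them across the plate, and keep the second samples in reserve.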